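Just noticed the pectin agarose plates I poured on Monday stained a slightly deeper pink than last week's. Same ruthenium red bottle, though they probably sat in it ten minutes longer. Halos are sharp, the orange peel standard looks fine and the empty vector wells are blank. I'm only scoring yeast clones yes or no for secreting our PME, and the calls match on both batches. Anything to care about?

No, ten extra minutes in ruthenium red readily explains a slightly deeper pink. With sharp halos, a working standard, blank empty vector wells and matching calls across batches, your yes or no scoring is sound, so carry on.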